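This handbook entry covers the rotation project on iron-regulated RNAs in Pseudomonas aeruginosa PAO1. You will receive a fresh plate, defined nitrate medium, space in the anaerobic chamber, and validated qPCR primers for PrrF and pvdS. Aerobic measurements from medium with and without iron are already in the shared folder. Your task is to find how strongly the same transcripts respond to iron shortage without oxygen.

1. Keep 5 µM Fe(II) in both arms. Leaving iron out almost halts growth on nitrate and scarcely induces either transcript.
2. Give one arm 10 µM calprotectin and the other buffer, with 1 mM calcium throughout for tight binding. This protein sequesters Fe(II), strongly inducing both transcripts while allowing growth.
3. Harvest after 8 hours at 37°C, and confirm that viable counts and PrrF both rose, since other labs' results vary. Thin, iron-poor cultures alone demonstrate no response.
4. Measure znuA and mntH2, because calprotectin also withholds other metals.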